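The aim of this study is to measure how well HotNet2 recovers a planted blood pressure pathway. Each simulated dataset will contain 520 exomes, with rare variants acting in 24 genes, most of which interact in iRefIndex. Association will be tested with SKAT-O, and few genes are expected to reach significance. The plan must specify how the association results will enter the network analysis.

Input selection will be fixed in advance. In each dataset, we will retain all genes with FDR < 0.5. Where that yields fewer than 20, the minimum HotNet2 accepts, we will retain the 20 with the lowest p-values. Retained genes will be scored as −log p, and all others as zero.

We reject three alternatives. Conventional selection at FDR < 0.05 reduces sensitivity toward that of single-gene tests, if it permits a run at all. Fixed lists of 50 or 100 yield more false genes than true ones. Selection at a local FDR inflection is unreliable.

We will record sensitivity and precision. At the best edge threshold, an optimistic choice requiring the true gene set, precision should lie between the roughly 50% expected for 200 subjects and the roughly 90% expected for 800.

Any extension to real exomes will first compare lists of 20, 50 and 100 under one threshold rule, repeatedly reassigning scores beyond rank 20 to random genes of similar degree. We will adopt a longer list only if its added genes are reported clearly more often than their replacements.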